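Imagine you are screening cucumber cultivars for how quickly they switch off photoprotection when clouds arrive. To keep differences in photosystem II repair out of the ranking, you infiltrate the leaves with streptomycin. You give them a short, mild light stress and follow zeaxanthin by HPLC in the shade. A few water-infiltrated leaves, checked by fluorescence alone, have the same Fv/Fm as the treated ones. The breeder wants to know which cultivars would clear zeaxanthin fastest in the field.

Every pigment sample came from a leaf containing streptomycin. That drug can slow zeaxanthin epoxidation while Fv/Fm looks just like the control, so your fluorescence check cannot validate these rates. Nor does the epoxidase's nuclear gene protect you, since the enzyme may respond indirectly to stalled repair. That explanation is unproven, and cucumber needs its own check. Collect pigments from water-treated and drug-treated leaves of each cultivar across four hours of low light. Look for equal zeaxanthin peaks followed by diverging declines, and give the breeder the ranking from the water-treated leaves.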